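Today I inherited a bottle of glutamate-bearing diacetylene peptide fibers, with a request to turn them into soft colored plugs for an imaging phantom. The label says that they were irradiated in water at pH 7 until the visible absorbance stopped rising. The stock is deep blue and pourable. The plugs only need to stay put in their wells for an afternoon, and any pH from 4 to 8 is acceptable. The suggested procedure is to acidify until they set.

Is there any reason to avoid acid? There would be if I still needed the monomers to react. Suppressing charge before irradiation can reduce diacetylene polymerization, probably by changing how the molecules pack, and then I would have to choose the pH by measuring polymer formation. But this stock has already been irradiated to its plateau. The covalent backbone exists, mild acid won't undo it, and no further exposure is planned. I can treat this as an ordinary gelation job.

First, I'll mix the stock gently, record its pH and take a reference spectrum. Then I'll dispense equal portions into small vials, keeping one untreated for comparison.

Second, I'll add graded amounts of glucono-δ-lactone, aiming for final values between about pH 6 and pH 4. It releases acid gradually, so the fibers should lose their charge evenly, without the lumps that drops of strong acid can cause. I'll mix briefly, cap the vials and leave them undisturbed overnight.

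Third, I'll measure each final pH and turn the vials over. I want the smallest dose that gives a uniform plug without squeezing out water. If all of them are too weak, or I get loose flakes, I'll concentrate the stock and repeat the series.

Fourth, I'll take a spectrum of the chosen gel. Polydiacetylenes can shift from blue toward red when their surroundings change, and the imaging group needs to know the absorbance of the finished material at their wavelength. Such a shift would reflect the conformation of the existing backbone.

Last, I'll add the chosen dose to the main batch, fill the wells while it still flows, and cover them to prevent drying. I'll leave a spare plug under the imaging conditions for an afternoon. If it holds its shape and color, the rest are ready to hand over.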